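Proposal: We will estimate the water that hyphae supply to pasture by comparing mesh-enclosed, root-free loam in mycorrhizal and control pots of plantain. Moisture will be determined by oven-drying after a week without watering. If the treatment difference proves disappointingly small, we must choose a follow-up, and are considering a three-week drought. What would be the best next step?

Review: Sensor error would be many readers' first explanation for a weak signal, but oven-drying avoids it.

My concern is that you would intensify the very condition under which your enclosure may stop being neutral. When stress makes equipment restrict the controls, a growing treatment effect can simply track the growing restriction.

Drier loam can lose its hydraulic connection to mesh, probably by contracting from it. With hyphae apparently spanning that partial air gap, a longer drought could yield an impressive difference that means little for pasture.

Characterize the mesh first. Let saturated, fungus-free cores evaporate, half of them with mesh across the middle, and compare potential differences across that plane at similar flux. Cover the moisture range of the longer drought, marking any extrapolation. Then measure moisture on both sides of the enclosures and set both treatments against these baselines. Controls should resemble soil with mesh, and only colonized enclosures drier than predicted without mesh would suggest more than restored flow.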